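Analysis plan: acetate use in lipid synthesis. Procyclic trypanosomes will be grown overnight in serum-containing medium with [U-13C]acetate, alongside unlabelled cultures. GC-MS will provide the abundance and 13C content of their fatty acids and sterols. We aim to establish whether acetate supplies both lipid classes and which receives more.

Excess enrichment is incorporated tracer carbon divided by total pool carbon. Fatty acids, partly scavenged from serum, are five to ten times more abundant than sterols, so similar incorporation can enrich endogenous sterols while fatty acids remain at natural background. We will estimate this ratio from independent figures. If it approaches control scatter, we will feed [14C]acetate, separate the classes and divide each one's dpm by the medium's dpm per nmol of acetate. Flat 13C values will be reported as below detection, although dilution remains a likely rather than proven explanation.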